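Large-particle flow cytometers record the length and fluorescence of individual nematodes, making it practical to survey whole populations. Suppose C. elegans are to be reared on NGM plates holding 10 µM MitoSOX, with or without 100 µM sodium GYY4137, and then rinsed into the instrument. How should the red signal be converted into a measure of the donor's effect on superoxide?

The customary calculation divides fluorescence by body length and expresses treated animals as a fraction of controls. It assumes that both populations had equally functional dye. Yet sodium GYY4137 can quench MitoSOX on the rearing plate, before any animal reaches the cytometer. Neither size correction nor a larger sample removes that bias.

Begin instead by imaging seeded plates that carry no nematodes, mixed and aged just like the rearing plates. Record vehicle (V), donor (G), MitoSOX with vehicle (MV), and MitoSOX with donor (MG), then calculate:

R = (MG − G) / (MV − V)

When the denominator is too small to trust, apply equal oxidation to both MitoSOX groups. An R near one supports the customary calculation, with outside confirmation for populations near background.

An R clearly below one disqualifies the co-exposure data, although superoxide may also have fallen. Staining washed animals after dosing is the first alternative, but it has not been shown to restore a valid measurement. In that case, postpone the survey until either this procedure or an independent sensor has been validated with the donor.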